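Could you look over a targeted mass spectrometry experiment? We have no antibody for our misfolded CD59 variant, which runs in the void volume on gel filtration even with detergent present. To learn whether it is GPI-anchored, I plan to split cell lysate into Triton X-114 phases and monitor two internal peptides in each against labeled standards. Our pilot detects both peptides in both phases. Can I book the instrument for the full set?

Change the preparation first. The void-volume peak suggests aggregates, which can hold anchored protein in the aqueous phase. A mass spectrometer will inherit that sorting error just as a blot would.

Mix lysate made in 2% Triton X-114 with an equal volume of 6 M guanidine hydrochloride and allow 45 minutes at room temperature, before any partitioning. For each 240 µL of mixture, add 150 µL of 2% and 1 mL of 0.1% Triton X-114 in PBS. Warm to 37°C and centrifuge unchilled.

Remove the upper phase completely, since its roughly 0.5 M guanidine can stop the phospholipase PIPLC from cleaving anchors. Make the lower phase, about 50 µL, up to 600 µL with the 0.1% solution and chill to clear. Incubate matched samples with and without 8 U PIPLC for 2.5 hours at room temperature, repartition, and remove detergent before preparing peptides.

Score enzyme-dependent depletion from the detergent phase. Include an undenatured partition and monitor an endogenous anchored protein to verify digestion. Support comes only from qualitative prion protein work, so precise peptide ratios should not be read as anchored fractions.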